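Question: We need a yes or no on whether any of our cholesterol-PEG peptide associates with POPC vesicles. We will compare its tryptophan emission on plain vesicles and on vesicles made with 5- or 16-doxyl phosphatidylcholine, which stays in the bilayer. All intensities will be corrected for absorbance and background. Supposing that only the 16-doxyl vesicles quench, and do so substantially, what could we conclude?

Best answer: Dimming through light absorption is the common objection, and your corrections cover it.

You do have a quencher on a supple chain, and such groups can make contact far from their expected level. With anchored peptides, 16-doxyl-stearic acid can quench a surface tryptophan, probably by bending up to it, which makes the residue look deeply buried. Your label may well do likewise.

To be misled by that, however, you would have to be asking about depth. Quenching requires close approach, and your quencher is confined to the vesicles. Whether they meet in the core or at the headgroups, the peptide is at the membrane. Run the comparison as planned, and report substantial quenching as evidence that it associates.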